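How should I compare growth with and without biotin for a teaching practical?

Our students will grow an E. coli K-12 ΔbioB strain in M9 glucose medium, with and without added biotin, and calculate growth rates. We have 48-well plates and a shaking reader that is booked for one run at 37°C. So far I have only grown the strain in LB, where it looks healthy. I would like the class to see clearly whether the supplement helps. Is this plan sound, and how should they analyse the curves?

Your plan is sound, and you can keep 37°C.

Temperature needs extra thought when a bacterium can make the vitamin itself. Its own synthesis may keep up at the growth optimum, so a supplement can look useless there and still help in cooler conditions. Wild-type Staphylococcus aureus can behave this way with biotin, although reports differ between labs and anyone using such a strain should check several temperatures.

Your strain lacks bioB, which encodes biotin synthase. It cannot make biotin and needs a supply at its optimum too, so the ordinary comparison will answer your question.

1. Prepare M9 from clean ingredients. A few nanomolar biotin can support full growth, so treat anything that may contain traces with streptavidin beads. Remove the beads before supplementing.

2. Grow an overnight LB culture, wash it in biotin-free M9 and dilute it to OD600 0.0001. This limits the biotin carried over from LB.

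3. Fill replicate wells with 500 µL of culture containing either no biotin or 4 nM biotin. Include uninoculated blanks, and use three independent overnight cultures if you can.

4. Estimate the run length as lag + doubling time × log2(target OD/starting OD). Reaching OD 0.1 takes about ten doublings, so budget ten doubling times plus the lag.

5. Shake at 37°C and read every 15 minutes.

6. Have the students subtract the blank, plot ln(OD) against time and fit the straight portion. The doubling time is ln2/slope, and they should report it with the medium and temperature.

Expect sustained growth only in the supplemented wells. The students should record flat curves as "no growth" and leave them unfitted. If the unsupplemented wells grow well, check for background biotin, carryover or contamination. If the supplemented wells stop early, confirm that the dose is enough for your strain.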